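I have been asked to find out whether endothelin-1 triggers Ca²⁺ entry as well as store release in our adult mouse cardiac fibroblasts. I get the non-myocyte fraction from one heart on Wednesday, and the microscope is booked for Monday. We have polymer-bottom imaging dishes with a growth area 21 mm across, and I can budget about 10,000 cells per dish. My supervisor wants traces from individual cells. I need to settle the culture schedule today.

If I cover that whole surface, I have about 350 mm² and only 30 cells/mm². That worries me. On glass, sparse cultures of these cells become myofibroblast-like in about five days, their angiotensin II-evoked release shrinks, and entry can vanish. I could wrongly conclude that endothelin-1 evokes no entry.

What I need is a local density above roughly 300 cells/mm². Density is attached cells divided by πd²/4, where d is the wetted diameter, so confining my allowance to 5 mm gives about 500 cells/mm².

On Wednesday, I will pre-plate in a 25 cm² flask with 10% serum and change the medium two hours later. On Thursday, I will trypsinize for about three minutes, wash, count, and make a suspension of 1,000 cells/µL. Each dry dish gets one central 10 µL drop. It must stay within about 6 mm, so I should first test how plain medium spreads on this polymer. After one to two hours in the humidified incubator, watching for drying, I will ease in 2 mL of medium. On Sunday, at least 24 hours ahead, serum gets replaced with 0.01% bovine serum albumin.

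On Monday, I will count nuclei per area and stain a sister dish for α-smooth muscle actin, a correlate of weak signaling. I will skip the thin rim and draw small regions inside touching cells. My positive control is 100 nM angiotensin II, which should give a short peak without external Ca²⁺ and a lower plateau when 2 mM returns. If that plateau is missing, I check density and staining first. Otherwise, I test endothelin-1 on dishes of equal age and density.

The target comes from limited work on glass in medium 199, and I am changing both surface and agonist. I will include a short density series to see whether it carries over.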